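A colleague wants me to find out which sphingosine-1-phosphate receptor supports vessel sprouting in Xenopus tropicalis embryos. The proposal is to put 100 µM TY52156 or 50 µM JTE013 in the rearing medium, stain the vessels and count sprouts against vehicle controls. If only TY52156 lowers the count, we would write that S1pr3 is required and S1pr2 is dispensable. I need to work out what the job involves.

Both conclusions assume that mammalian selectivity carries over to a bathed frog embryo. In zebrafish embryos at these doses, it can break down. TY52156 rescues overexpression of S1pr1 but not of S1pr2, S1pr3a or S1pr5a, and weaker evidence says JTE013 can fail against S1pr2. The cause is unsettled. For frogs this is a risk to test, and I cannot simply borrow the fish profile either.

What I need most is genetics, so I will budget weeks for verified knockouts of the candidates, including s1pr1. Controls and knockouts will each get vehicle and 1, 5, 25 and 100 µM drug.

If a drug reproduces a knockout's sprouting defect and does nothing further in that knockout, I will keep its lowest effective dose. Additional defects would suggest other targets or incomplete editing. If only the knockout loses sprouts, I will try fresh stock or injection, and then a different compound. An inactive JTE013 bath cannot clear S1pr2.

I will add the knockouts to the proposal and leave the receptor unnamed until they agree with the drugs.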